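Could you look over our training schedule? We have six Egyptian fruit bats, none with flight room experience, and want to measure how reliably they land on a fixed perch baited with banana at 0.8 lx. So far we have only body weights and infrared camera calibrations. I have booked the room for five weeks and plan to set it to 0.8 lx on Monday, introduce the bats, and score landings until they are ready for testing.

A successful landing comes from learning where the perch is and then flying back to it. These bats can manage the return at 0.8 lx, but may never get that far if they first meet the room in such dim light. They probably learn the layout by sight, so start Monday with the lights on.

1. Fix the perch, mark its position, and set about 28 lx. Let the bats explore until they find the banana, with inaccessible banana elsewhere to control for smell.
2. Release them from varied spots, resting them three minutes after landings, until each succeeds on 80% of trials on two consecutive days.
3. Drop to 0.8 lx, move nothing, and retrain to that same standard before testing.

Accept landings that take several approaches, and log direct ones separately. Trained bats circle more in dim light and land about four times in five.

The evidence comes from few animals, so let each bat's daily scores set its schedule. If one stalls, extra lit practice is sensible, though untested.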